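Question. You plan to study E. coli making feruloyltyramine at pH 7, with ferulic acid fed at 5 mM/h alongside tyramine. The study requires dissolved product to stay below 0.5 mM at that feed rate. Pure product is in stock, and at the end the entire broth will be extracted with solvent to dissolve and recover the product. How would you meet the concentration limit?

Model answer. Introducing impurities with any added product is no concern, since the stock is pure.

The standard way to limit supersaturation is to provide seeds, which also alters the solid that forms. Growth may be scattered over many small particles, a possible reason why seeded feruloyltyramine broth blocks coarse filters and is normally better left unseeded.

That penalty requires liquid to flow through a bed of particles. Here there is no filter and no cake, because the solid is dissolved during extraction.

Therefore seed as usual. Add crystals at feed start, at roughly 5% of the expected final product. This should hold dissolved product below about 0.4 mM, within the required limit.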